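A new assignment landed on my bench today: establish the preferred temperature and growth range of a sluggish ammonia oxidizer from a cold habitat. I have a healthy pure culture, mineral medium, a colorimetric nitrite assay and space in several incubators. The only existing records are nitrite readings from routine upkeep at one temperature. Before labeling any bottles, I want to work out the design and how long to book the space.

Each curve I get will come from cells raised at the maintenance temperature, moved somewhere new and left to release nitrite while they divide a few times. With inoculum fraction f, that is about log2(1/f) divisions, barely more than two at 20%. Warmth can speed metabolism immediately, while its costs might take generations to appear. That mechanism is unproven, but it shows why simply picking the quickest first batch could give me a temperature the strain cannot live at.

I'll begin with three bottles per temperature, all with 1 mM ammonium and a 20% inoculum from a single culture at 600–700 µM nitrite, and read nitrite straight away. Around and above the maintenance temperature, my incubators will sit 2–3 °C apart. Warm bottles get sampled roughly twice a week and cold ones fortnightly to monthly.

From each I want the slope of ln(nitrite) against time during exponential increase, plus the nitrite level where it ends. Stopping sooner and lower with increasing heat means inhibition.

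Then comes the part I mustn't trim. The early favorite, the temperatures flanking it and the maintenance control go through no fewer than three passages, with the same dilution and nitrite level at every transfer. Passage two could be merely partway down a slide. I'll plot rates in passage order and strike out temperatures where rate or final nitrite keeps eroding relative to the control. Murky trends earn extra passages, and I'll fit no model while the numbers move.

I'll report the fastest lasting temperature as the optimum, even if nothing warmer lasts, and describe temporary activity apart from it. Support for this precaution is thin, so I can't just subtract a few degrees. Flat trends would confirm my first result.

The booking has to be a year at minimum, since cold bottles may barely move for months. I'll need cell-free blanks and evaporation checks to trust those small rises, and cell counts to claim growth at the edges.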